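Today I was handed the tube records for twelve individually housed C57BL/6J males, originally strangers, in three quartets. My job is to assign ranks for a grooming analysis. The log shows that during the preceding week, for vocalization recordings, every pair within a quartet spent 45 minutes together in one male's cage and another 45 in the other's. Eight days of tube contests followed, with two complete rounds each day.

I would waste usable data if I dismissed these ranks on seeing "individually housed." Persistent reshuffling is a concern when strangers have met only in the tube, without territorial experience. These recording sessions already made every male both host and visitor to each opponent, so I have no encounters to add.

I will rank by wins as usual, confirm that the order holds for at least four rounds, and pass it along. Since results are not uniform across labs, I will also check that our winners repeat more than coin flips would predict.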